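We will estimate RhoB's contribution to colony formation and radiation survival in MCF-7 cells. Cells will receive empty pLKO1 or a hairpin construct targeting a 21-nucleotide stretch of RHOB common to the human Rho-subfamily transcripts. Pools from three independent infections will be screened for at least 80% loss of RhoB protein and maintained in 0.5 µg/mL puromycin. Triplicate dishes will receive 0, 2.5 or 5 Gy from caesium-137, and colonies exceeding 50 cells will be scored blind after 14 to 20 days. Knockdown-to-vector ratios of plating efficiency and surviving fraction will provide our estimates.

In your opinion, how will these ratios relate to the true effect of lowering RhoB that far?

Let's start with what the hairpin recognises. Its 21-nucleotide target is shared across the Rho-subfamily transcripts, so we are also directing it against RHOA and RHOC. With a mismatched relative we might expect weak cross-silencing, but here the site is the same. If RhoB falls by 80%, we should expect substantial loss of RhoA and RhoC too. Our RhoB blot would miss that, and three infections would simply reproduce it.

Would that be enough to matter? RhoA is usually more abundant than RhoB and supports cytokinesis, adhesion and proliferation, and we are also removing RhoC, which could partly cover for it. A colony of more than 50 cells needs about six rounds of division, so this loss could easily outweigh RhoB's own effect. Normalising to unirradiated dishes removes the baseline plating defect from the surviving fraction, but leaves any effect of RhoA or RhoC on recovery from radiation.

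Our ratios will therefore measure combined Rho depletion. The plating efficiency ratio will most likely be lower than RhoB loss alone would give, overstating its contribution. The survival ratios may also exaggerate its role, although the direction and size of that bias are less certain. We should switch to two hairpins against sequences unique to RHOB, for example in its 3′ untranslated region, compare them with a non-targeting hairpin, confirm that RhoA and RhoC are not depleted, and rescue with hairpin-resistant RhoB.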